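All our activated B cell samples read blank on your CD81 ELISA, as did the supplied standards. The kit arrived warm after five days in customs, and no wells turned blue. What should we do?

The kit was most likely damaged in transit, with the HRP conjugate the main suspect. Because the standards failed too, this run says nothing about your samples. Please send us the order and lot numbers, plate readings and customs record with a replacement request, and keep the kit refrigerated meanwhile.

A quick check will narrow it down. Add about 10 µL of freshly diluted conjugate to 100 µL of TMB in a clean tube, which should turn blue within a few minutes.

- If it stays colorless, repeat with any working HRP antibody. Blue now means our conjugate is inactive, while no color means the TMB has failed.
- If it turns blue, check for an omitted or misdiluted reagent, or sodium azide in your buffers, which inhibits HRP. Then rerun just the top standard and a blank with fresh buffer.
- If that standard is still blank, the antibodies or standard have probably degraded, and the whole kit needs replacing.

Keep your remaining samples in single-use aliquots at −80 °C, and run one strip of standards from the new kit before thawing any. Sending customs paperwork ahead helps avoid another delay.

If you cannot wait, a non-reducing CD81 western blot will give a rough comparison between samples.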